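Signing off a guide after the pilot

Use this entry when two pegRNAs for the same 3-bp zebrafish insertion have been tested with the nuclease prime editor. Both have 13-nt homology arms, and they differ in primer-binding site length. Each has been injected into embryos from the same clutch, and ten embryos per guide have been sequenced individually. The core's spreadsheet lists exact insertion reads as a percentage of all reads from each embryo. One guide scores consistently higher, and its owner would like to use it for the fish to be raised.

1. Read the definition of the score. A percentage can mislead when it counts only edited reads, because losing faulty products then raises it without adding correct alleles. This happens with abasic springRNAs in embryos. The core divides by all reads, so its score is already the yield and needs no correction.
2. Accept the higher-scoring guide. A consistent lead on this measure means that the embryos carry more of the intended allele.
3. Keep its design as it stands. It already has the short homology arm that favours exact insertion, and a longer extension is not necessarily better.
4. Inject the production batch under the pilot conditions, using end-protected synthetic guide and incubation at 32°C. Keeping the conditions the same makes the pilot a reasonable forecast.
5. Use the reported percentage when deciding how many larvae to raise, with the usual allowance for losses. It already accounts for unedited copies of the gene.
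6. Outcross the adults and sequence their progeny. Injected fish are mosaic, so only the offspring establish which animals transmit the exact insertion.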